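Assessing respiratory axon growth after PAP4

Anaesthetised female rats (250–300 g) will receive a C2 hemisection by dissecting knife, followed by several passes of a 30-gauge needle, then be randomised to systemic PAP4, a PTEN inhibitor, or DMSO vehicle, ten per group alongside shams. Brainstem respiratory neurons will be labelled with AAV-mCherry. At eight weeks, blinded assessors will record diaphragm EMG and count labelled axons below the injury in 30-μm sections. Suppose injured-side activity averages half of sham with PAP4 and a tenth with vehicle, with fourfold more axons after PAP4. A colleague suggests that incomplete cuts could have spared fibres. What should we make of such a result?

Spared fibres deserve consideration because descending respiratory axons run in the ventral and lateral white matter, where a small remnant could supply both diaphragm activity and labelled axons. To create this result alone, however, sparing would have to be concentrated in the PAP4 group. The knife cut followed by repeated needle passes makes substantial remnants uncommon, and randomisation afterwards prevents the surgeon from cutting the groups differently. As a rough illustration, if a spared animal had fully normal activity and the rest had a tenth, four or five of the ten PAP4 rats would need incomplete cuts, with none among the controls. That is unlikely, and would be conspicuous in the individual values and lesion sections.

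What need not cancel between groups is the response of surviving axons to the drug. Even a complete hemisection leaves the opposite side intact, including pathways that cross below the injury to reach phrenic motor neurons. Systemic PTEN inhibition could make these sprout, and counts in 30-μm sections cannot readily distinguish additional branches from additional regenerated axons. This could account for a substantial share of the fourfold increase, but it would still be growth caused by PAP4.

The result should therefore be read as good evidence that PAP4 improves injured-side diaphragm activation and increases respiratory axon growth below the lesion. Incomplete cuts are an unlikely explanation, and confirming lesion extent in the tissue already collected is a proportionate response to the colleague. The narrower claim that severed axons regenerated and drove the recovery would require tracing them across the lesion and showing that recutting there abolishes the regained activity.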